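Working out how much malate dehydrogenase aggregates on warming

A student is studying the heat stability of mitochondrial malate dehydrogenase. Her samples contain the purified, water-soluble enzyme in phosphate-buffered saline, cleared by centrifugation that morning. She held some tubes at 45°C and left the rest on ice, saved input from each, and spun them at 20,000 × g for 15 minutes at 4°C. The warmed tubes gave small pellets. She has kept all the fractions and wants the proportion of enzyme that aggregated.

Most people would first divide the pellet signal by the total recovered signal. Following the enzyme into the pellet shows that this is right here.

Let S be the enzyme that stays in solution, A the enzyme in sedimenting aggregates, and M the enzyme carried down in incompletely extracted membranes. The pellet contains P = A + M, so the measured share is

f = P/(P + S) = (A + M)/(A + M + S).

For an integral membrane protein in a mild detergent lysate, M may be large, and f can overstate aggregation. One would then sonicate half of the lysate before the spin to see how much of the pellet resists dispersal.

These tubes, however, hold a purified soluble enzyme in saline. There are no membranes and no extraction that could be incomplete, so M = 0. The stock was also cleared beforehand, so newly sedimenting enzyme must have assembled into larger particles. Loose and tight clumps both count toward her question. The expression becomes

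f = A/(A + S),

which is the quantity she wants. She can finish in the ordinary way.

1. She should rinse each pellet gently twice with PBS, so that leftover supernatant does not inflate P.
2. She should dissolve it in the original sample volume of buffered 8 M urea with 1% SDS, mixing hard for an hour. This puts P and S on the same scale.
3. She should run equal volumes of input, supernatant and pellet on a gel and measure the bands within the stain's linear range.
4. She should check that P + S matches the input, which reveals losses to washes or tube walls.
5. She should calculate f for every tube and subtract the mean for the chilled tubes from that for the warmed ones.

The difference is the proportion of enzyme that heating converted into aggregates large enough to sediment in this spin.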